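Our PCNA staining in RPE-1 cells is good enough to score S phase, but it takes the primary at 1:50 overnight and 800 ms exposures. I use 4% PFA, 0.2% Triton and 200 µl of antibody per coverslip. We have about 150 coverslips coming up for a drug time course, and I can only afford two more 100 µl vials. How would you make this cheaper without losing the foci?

Cut the volume first. You currently need 600 µl of antibody, but inverting each coverslip onto a 30 µl drop on Parafilm uses only 90 µl for all 150, still at 1:50. That suits 12 or 13 mm coverslips. For 18 mm, use 50 µl, which still fits within two vials. Keep them in a sealed humid box overnight, and float them off with PBS to avoid scraping the cells.

Your weak signal also suggests that fixation is masking the epitope, a familiar problem with clone PC10. I'd run a small pilot:

1. Compare your current method with methanol for 10 minutes at -20°C, and with PFA followed by methanol. Methanol usually exposes replication-bound PCNA much better.
2. Try each at 1:50, 1:200 and 1:500, and choose the most dilute condition that still shows fine early S phase foci.
3. If diffuse nuclear signal hides the foci, pre-extract with 0.2% Triton in cold CSK buffer for 1 to 2 minutes before fixing. Check treated cells too, as they may detach.

Settle the protocol before starting, and buy any new vials from one lot. If you only need to identify S phase, a 20 minute pulse of 10 µM EdU with homemade click reagents is cheap, but keep PCNA if your drug blocks DNA synthesis.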